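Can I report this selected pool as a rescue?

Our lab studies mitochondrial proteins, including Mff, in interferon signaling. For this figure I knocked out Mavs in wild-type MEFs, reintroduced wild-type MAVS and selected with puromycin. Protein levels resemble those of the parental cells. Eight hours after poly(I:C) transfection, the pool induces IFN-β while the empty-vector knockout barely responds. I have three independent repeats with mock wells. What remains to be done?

A quick conclusion from the stimulated wells alone could mistake constant signaling for restored induction, because excess MAVS can switch on interferon without a stimulus. Your near-parental expression is reassuring, and your mock wells will settle it.

The selected pool itself is a suitable control. The concern you may meet in your lab's Mff work arises when wild-type Mff is stably re-expressed. It can become excessively phosphorylated at its AMPK site and fail to restore IFN-β. You replaced MAVS and left endogenous Mff alone, so there is no reason to rebuild the experiment around transient expression or add phospho-Mff blots.

Proceed with the standard analysis. Normalize each IFN-β Ct to a stable reference gene, and plot mock and stimulated values for parental, vector and add-back cells. Compare induction on the ΔCt scale, treating each independent experiment as one replicate. If the add-back has a low baseline and consistently responds more strongly than the vector knockout, report it as a rescue and show the MAVS blot beside it.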